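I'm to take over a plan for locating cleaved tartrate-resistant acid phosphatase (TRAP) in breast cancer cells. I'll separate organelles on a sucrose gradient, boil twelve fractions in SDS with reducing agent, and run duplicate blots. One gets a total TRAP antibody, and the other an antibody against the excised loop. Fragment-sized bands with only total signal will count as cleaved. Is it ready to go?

I pause at treating an antibody's silence as evidence that its site is gone, since an obstructed site is silent too. Siglec-1, for instance, partly escapes one antibody by binding sugars on its own cell. In fixed cells, TRAP vesicles can lack loop staining without detectable cleavage, so precursor with a hidden loop may pass for product.

But that kind of concealment needs a fold or a bound partner, and my samples will be boiled in SDS and reduced. The chains will be unfolded and their partners released before either antibody arrives. Intact precursor will also run at full length, well apart from the fragments.

I therefore have no reason to add a masking control. I'll run the plan as written and assign cleaved TRAP to the fractions containing the smaller, loop-negative bands.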